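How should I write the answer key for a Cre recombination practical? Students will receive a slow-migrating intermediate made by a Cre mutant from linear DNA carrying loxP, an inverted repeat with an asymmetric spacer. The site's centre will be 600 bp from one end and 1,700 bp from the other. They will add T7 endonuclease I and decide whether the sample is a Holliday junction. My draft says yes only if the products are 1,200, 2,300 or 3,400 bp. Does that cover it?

Add 600 and 1,700 bp as possible products. Your sizes all assume that arms are released in pairs. Junctions formed at inverted repeats by hyperactive TelA telomere resolvase mutants can instead be cut mostly into individual arms, sometimes despite an asymmetric centre. You shouldn't assume that Cre junctions will do this, but check yours before the class.

Gel-purify the intermediate so that starting DNA cannot obscure a 2,300 bp product. Incubate it with 3 units of the nuclease at 30 °C for 2 to 10 minutes and run native agarose. Have everyone include intermediate without nuclease and starting DNA with nuclease. Make sure as well that the Cre mutant alone does not generate arm-length pieces, and locate the source of any that turn up in a control.

Students should draw no conclusion about site orientation from single arms. Give credit for identifying a junction when the controls are clean and the nuclease removes the slow band without cutting linear DNA, whether the arms come off singly or in pairs.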